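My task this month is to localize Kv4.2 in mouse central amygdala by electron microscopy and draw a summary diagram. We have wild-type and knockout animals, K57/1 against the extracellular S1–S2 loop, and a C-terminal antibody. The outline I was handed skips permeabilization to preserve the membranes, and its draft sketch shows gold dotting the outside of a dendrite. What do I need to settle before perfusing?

The outline assumes that label appears where the immunogen sits. In aldehyde-fixed rodent amygdala, however, K57/1 labels the cytoplasmic side, so I should expect gold just inside the extrasynaptic membranes of somata, dendrites and spines. Without permeabilization I might lose much of it, then mistake the remainder for background. The evidence is qualitative and narrow, so I want a pilot.

I'll fix with 4% formaldehyde, 0.05% glutaraldehyde and picric acid, cryoprotect in sucrose, and freeze-thaw. Both genotypes will be processed identically, with neighboring sections receiving each antibody. Wherever a membrane is cut squarely, I'll record inner and outer particles separately.

I'll also run peroxidase. Its product diffuses, but a deposit within dendrites cannot be blamed on bulky silver grains. If the inner K57/1 label follows the C-terminal pattern and is missing from knockouts, I'll accept it and write my counting rules around it.

The sketch needs separate symbols for the predicted epitope and the observed gold. I won't redraw the channel's topology, because the mismatch is unexplained and a knockout cannot tell me which epitope is bound.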